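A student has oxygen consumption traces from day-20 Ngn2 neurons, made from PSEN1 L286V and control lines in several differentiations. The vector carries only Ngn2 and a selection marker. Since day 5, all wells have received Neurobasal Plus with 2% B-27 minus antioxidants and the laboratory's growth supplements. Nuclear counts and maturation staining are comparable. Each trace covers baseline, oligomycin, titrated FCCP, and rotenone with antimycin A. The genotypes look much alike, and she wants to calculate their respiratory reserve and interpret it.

The supplement used since day 5 is the detail that settles how to read these traces. Similar traces can mislead when presenilin-mutant neurons grow in complete B-27, whose antioxidants probably buffer their stress. They can also mislead at day 12 with Ngn2 alone, since a deficit may take until day 20 without added miR-9/9* and miR-124. These neurons reached day 20 without the B-27 antioxidants, and their vector lacks protective Bcl-xL. The ordinary calculation and reading therefore apply.

1. Every reading is the sum of mitochondrial respiration and other oxygen consumption. Rotenone and antimycin A stop the respiratory chain, so the final reading, N, estimates the nonmitochondrial part.

2. The last baseline reading, B, contains resting mitochondrial respiration plus that background. Basal respiration is therefore B − N.

3. Oligomycin blocks ATP synthase. FCCP then lets protons cross the inner membrane freely, driving the chain toward its limit. The resulting reading, F, includes the same background, so maximal respiration is F − N.

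4. Both corrected rates scale roughly with cell number. Dividing cancels that factor and gives spare capacity as (F − N)/(B − N). A value of one means there is no reserve.

5. Wells from one differentiation share a history. Average their ratios within each line and differentiation, then estimate the genotype difference and its confidence interval, accounting for repeated use of each line.

If the interval is narrow and includes zero, the student should report no detectable loss of spare capacity in these lines, stating the medium and age. A wide interval means the estimate is imprecise. She has no reason to regrow the cells in another medium.

Laboratories have had mixed results with this phenotype even under reduced antioxidant support, so a negative finding is plausible. She should check hers by plotting each differentiation separately to see whether they agree.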